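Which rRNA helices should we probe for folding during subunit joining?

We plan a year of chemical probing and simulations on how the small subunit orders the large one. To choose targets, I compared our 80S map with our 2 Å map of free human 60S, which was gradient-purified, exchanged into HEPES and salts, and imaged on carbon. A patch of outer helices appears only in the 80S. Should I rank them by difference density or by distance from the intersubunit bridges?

Best answer: Hold off on ranking, because that patch may reflect handling damage. Free subunits stripped of sucrose can aggregate and lose peripheral order despite carbon and a sharp core, whereas 80S ribosomes reportedly tolerate its removal. That difference could mimic folding upon joining.

Remake the 60S, concentrating in about 12% sucrose and freezing in about 1.2%. Compare old and new maps at matched particle counts, filtered to 6 Å, and drop targets whose difference from the 80S vanishes. Evidence for these concentrations is limited, so try nearby ones before trusting the remaining candidates.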